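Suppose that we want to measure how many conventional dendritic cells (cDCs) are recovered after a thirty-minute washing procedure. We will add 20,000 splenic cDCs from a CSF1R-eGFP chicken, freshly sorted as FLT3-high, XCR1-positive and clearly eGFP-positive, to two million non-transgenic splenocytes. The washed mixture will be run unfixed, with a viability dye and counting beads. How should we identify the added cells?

Fixative damage to eGFP is the familiar concern, but these samples are never fixed.

The convenient choice is to let fluorescence stand for membership of a population. This undercounts whenever some members never acquired the label. It does so in a whole spleen from this line, where roughly one cDC in five shows little or no eGFP despite ordinary surface CSF1R, and totals must come from FLT3 against XCR1 on all live singlets.

That error needs unlabelled members, and our population has none. Each added cell was selected for being green, and eGFP persists in living cells far longer than half an hour.

We can therefore use the reporter. Gate live singlets, set the eGFP boundary on the non-transgenic splenocytes, and count the events above it. Convert to cell numbers with the beads, and divide by 20,000 to obtain the recovery.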